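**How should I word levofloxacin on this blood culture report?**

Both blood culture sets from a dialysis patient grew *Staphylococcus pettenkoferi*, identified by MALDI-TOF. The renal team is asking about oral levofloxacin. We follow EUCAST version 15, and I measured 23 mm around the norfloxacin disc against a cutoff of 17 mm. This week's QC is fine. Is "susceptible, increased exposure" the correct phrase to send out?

**Best answer**

A zone reflects both where a species starts and how much susceptibility the isolate has lost. *S. pettenkoferi* starts near 36 mm. Mutations in gyrA and parC can make it levofloxacin resistant while shrinking the zone only to 22–25 mm. Your 23 mm is therefore about 13 mm short of normal, and good QC says nothing about whether the genus cutoff fits.

Tell the team that levofloxacin is pending, and run a broth microdilution MIC. With a bloodstream infection, that is worth considering whatever the diameter.

Use your proposed phrase if the MIC is above 0.001 but no higher than 1 mg/L. Anything over 1 mg/L is resistant. In that case, confirm with a gradient strip and let the confirmed result overrule the disc. If you cannot get an MIC, send "not determined" and explain that the screen can miss resistance in this species.

Most passes are correct, and the evidence here is limited. I would question those under about 30 mm, checking that unvalidated figure against your own paired zones and MICs.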